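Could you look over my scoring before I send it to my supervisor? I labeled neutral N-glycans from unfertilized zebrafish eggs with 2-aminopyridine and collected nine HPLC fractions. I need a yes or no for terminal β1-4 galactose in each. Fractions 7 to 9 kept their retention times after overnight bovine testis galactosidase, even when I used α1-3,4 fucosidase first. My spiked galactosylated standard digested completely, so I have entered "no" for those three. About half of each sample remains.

Change those entries to "resistant, unresolved" for now. Egg glycans from this fish can end in Galβ1-4Gal, which your galactosidase leaves intact and which also stops the fucosidase. Failure of both enzymes is exactly what that ending produces. Your spike only proves that galactose can be removed from GlcNAc.

Spend the remaining material on LC-MS first. With a single core GlcNAc, two Lewis x antennae give Hex5HexNAc3dHex2, at an [M+H]+ near 1808.69. Ions near 1970.75 or 2132.80 suggest one or two galactose caps. Additional mannose could weigh the same, so look for a Hex2HexNAc1dHex1 antenna fragment by MS/MS.

Next, try a β1-4-specific galactosidase on a known Galβ1-4Gal glycan. The *Streptococcus pneumoniae* enzyme may work, but that needs checking. If it does, treat your samples with it, then fucosidase, then galactosidase again, keeping inactive-enzyme controls. Expect successive losses of 162, 146 and 162 Da per capped antenna. Otherwise, turn to authentic standards or methylation analysis and NMR.

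Enter "yes" once the linkage is demonstrated, and "no" only after excluding it in every peak.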